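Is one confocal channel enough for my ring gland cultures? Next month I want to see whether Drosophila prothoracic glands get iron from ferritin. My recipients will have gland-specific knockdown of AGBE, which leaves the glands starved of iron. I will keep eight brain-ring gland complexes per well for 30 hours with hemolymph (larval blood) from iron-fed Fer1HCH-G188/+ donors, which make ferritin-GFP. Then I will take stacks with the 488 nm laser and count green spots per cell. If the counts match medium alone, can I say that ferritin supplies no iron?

Best answer: No. In cultured AGBE-knockdown glands, this hemolymph relieves signs of iron starvation while leaving no detectable GFP, so your spot counts would miss the activity. The change that matters most is adding a red channel. Starved glands fill with red-fluorescent heme precursors, and loss of that glow is your measure of rescue.

1. Raise one donor group on 1 mM ferric ammonium citrate and another on 120 µM BPS, an iron chelator.
2. Add 100 µl hemolymph per 1 ml Schneider's medium with 10% fetal bovine serum. Culture at 25 °C for 24–48 hours, so your 30 hours will do.
3. Keep your medium-only wells. Add positive-control wells with fat bodies secreting GFP-tagged transferrin-1, another iron carrier.
4. Image both colors at fixed settings. Blood from iron-fed donors substantially lowers the red in these glands, while blood from iron-depleted donors does not.

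Should green appear inside cells, count it as protein uptake and measure iron separately. If neither color changes but the fat bodies rescue, check your hemolymph dose and its iron loading. If the fat bodies fail too, fix the assay first.

When red fades without green, find out what is responsible. Run 1 mM ferric ammonium citrate alone, which does not rescue these cultures. Also run hemolymph from iron-fed transferrin-1 knockdown donors, confirming that their fat bodies no longer rescue. Their hemolymph works nearly as well as normal hemolymph. That makes ferritin the likely carrier, although the evidence that it enters the gland is indirect.

Next, remove ferritin from that hemolymph and see whether rescue stops. Compare purified iron-loaded and iron-free ferritin to ask whether it is sufficient alone. Measure gland iron or include a hormone control too, since feeding the iron-free hormone 20-hydroxyecdysone dims the red in glands lacking the trafficking protein Evi5.

Book both channels, and name ferritin as the carrier only if removing it stops the rescue.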